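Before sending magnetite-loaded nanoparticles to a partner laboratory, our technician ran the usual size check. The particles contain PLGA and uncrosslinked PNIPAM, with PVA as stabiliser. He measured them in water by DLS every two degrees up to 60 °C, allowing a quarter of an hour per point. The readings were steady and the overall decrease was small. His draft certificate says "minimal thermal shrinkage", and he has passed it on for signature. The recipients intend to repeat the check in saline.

The certificate should wait for one more measurement. Two degrees per quarter hour is little more than 0.1 °C/min, and this material's hot size is set by its speed through the transition. Such gradual warming can leave barely visible a response that would otherwise approach half the diameter. Steady readings do not prove equilibrium, because quickly and slowly heated particles can each hold their own size in water.

Ask him to take five readings of a fresh aliquot at 25 °C, at the same concentration, then send it straight to 60 °C at 10 °C/min or above. After about half a minute he should take five more, then cool it and confirm recovery, for three to five cycles. The certificate should give 100 × (1 − hot size/cold size), the rate attained, the weighting, the medium and the time since heating. A separate run with one-degree steps across 30–36 °C can establish the transition.

Tell the recipients to match his rate, read without delay and include a water control, as hot PNIPAM can go on clumping in saline for hours.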